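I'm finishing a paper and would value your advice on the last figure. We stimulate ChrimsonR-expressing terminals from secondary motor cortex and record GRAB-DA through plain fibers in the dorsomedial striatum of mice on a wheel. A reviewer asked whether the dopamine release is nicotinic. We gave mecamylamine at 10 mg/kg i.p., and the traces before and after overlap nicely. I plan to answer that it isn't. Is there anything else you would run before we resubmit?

Please hold that answer until you have infused the antagonist at the recording site. Your injection can leave this kind of response untouched even when much of it is nicotinic. Showing that the dose suppresses visually evoked dopamine would not help, because it can do that and still miss terminal-evoked release. Side effects in the periphery limit dose increases, and I would not count on gentler stimulation either.

Here is what I would do.

1. Ask the editor for time to add infusion access or prepare new mice. Use optofluid cannulas, whose fiber and fluid channel serve the same patch of tissue.
2. Dissolve mecamylamine in sterile saline to 2 µg/µL on the day, filter it, and load a 10 µL gas-tight syringe into your pump.
3. Acquire roughly 7.5 minutes of baseline trials spaced 30 seconds apart. Begin with 625 nm light at 5.5 mW, mixing single 10 ms pulses with three-pulse and ten-pulse trains at 20 Hz.
4. Run the pump at 0.06 µL/min for about 10 minutes, then acquire the same trials again.
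5. Put the same animals through a saline session on a separate day, with half receiving saline first. This measures the loss from rundown and the infusion itself.
6. Extract the maximum within two seconds of each stimulus. Report 100 times the post-infusion peak divided by the baseline peak, pairing drug with saline for every mouse and pulse count.

If your pathway behaves like other frontal inputs, expect to lose half to two thirds of the signal. The evidence behind these settings is slim, so pilot them first. Avoid labeling whatever remains as non-nicotinic, since the block may be incomplete.

Your reviewer may also point out that roughly 10 mM mecamylamine can affect NMDA receptors. Whether evoked acetylcholine survives this infusion is unsettled, so measure it under the same conditions.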